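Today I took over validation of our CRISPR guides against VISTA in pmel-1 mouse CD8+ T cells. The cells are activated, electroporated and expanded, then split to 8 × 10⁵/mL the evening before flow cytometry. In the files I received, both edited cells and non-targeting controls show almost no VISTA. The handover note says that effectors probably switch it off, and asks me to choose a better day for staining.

I will reseed both groups at 3 × 10⁶ live cells/mL or higher after every wash and split, keeping the staining day unchanged. Twelve million cells therefore get at most 4 mL, distributed into 96-well plates.

Effectors can keep expressing VISTA, and dense ones retain it for at least 72 hours. A night in sparse culture, however, can make controls resemble knockouts, so changing the day would leave the problem intact. As the threshold is one lab's estimate, I will stain controls before reseeding and 24 hours afterward, then judge the guides only against positive controls.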